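An immunologist seeing plenty of CD63 on a neutrophil would naturally assume that it had discharged its granules, whose membranes carry that protein. Yet CD63 can stay elevated when discharge is blocked, probably because other vesicles deliver it as well. A marker reports all its carriers, whichever one we had in mind.

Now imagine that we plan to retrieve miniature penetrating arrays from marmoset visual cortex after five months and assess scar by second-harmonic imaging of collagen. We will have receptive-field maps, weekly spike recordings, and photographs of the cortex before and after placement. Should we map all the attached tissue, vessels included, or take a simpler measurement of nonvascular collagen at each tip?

Again we are asking one molecule to vouch for one structure, and any other carrier will inflate the answer. For granules, read scar; for the other vesicles, read normal pia. On human arrays, this membrane can come out with the device and cover the tips. We should suspect it in marmosets too, or we may blame a good implant for scarring.

So choose the full map, made before cleaning. Trace the vessels looking towards the tips, mirror them, and compare them with the implant site photographed beforehand. If the tissue is original pia, their paths should coincide. Did those tips simply fail to enter? Ask their recordings. Large spikes through the last sessions support entry, with pia shifted at removal; poor ones can't tell you. Either way, don't score the pia as scar.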